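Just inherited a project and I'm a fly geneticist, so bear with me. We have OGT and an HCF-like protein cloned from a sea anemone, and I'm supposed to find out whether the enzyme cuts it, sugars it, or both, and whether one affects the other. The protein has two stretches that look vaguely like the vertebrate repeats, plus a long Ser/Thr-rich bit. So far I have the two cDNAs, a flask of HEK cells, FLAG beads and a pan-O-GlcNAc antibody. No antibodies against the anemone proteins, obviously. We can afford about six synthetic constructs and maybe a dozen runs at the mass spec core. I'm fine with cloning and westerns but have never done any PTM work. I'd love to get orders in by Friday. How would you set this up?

Coexpress the proteins in HEK cells, with FLAG on the HCF N-terminus and HA on its C-terminus so you can see both cleavage products. Order these six constructs, plus tag antibodies and Thiamet-G, which blocks sugar removal:

- Get Myc-tagged OGT.
- Get wild-type HCF, a docking mutant (alanines at both repeats' counterparts of the OGT-binding threonines 17, 19, 21 and 22), and a version lacking both repeats.
- Get HCF lacking the Ser/Thr stretch.
- Get a similarly tagged human HCF-1 repeat fragment as your positive control.

Make inactive OGT yourself (mutate the lysine matching human K842), plus HCF with alanine replacing each repeat's putative cleavage-site glutamate. Before ordering, ask the core whether the Ser/Thr stretch needs added lysines to yield usable peptides.

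Transfect each substrate with active OGT, inactive OGT or empty vector, since HEK cells have their own OGT. At 48 hours, lyse with Thiamet-G, blot for both tags, and probe FLAG pulldowns for O-GlcNAc. Look for fragments or sugar increasing only with active enzyme.

Judge whether cutting affects sugar from the docking mutant and repeat deletion, once you confirm neither is cut. Glutamate mutations in human repeats can lower nearby sugar, probably by trapping OGT, and yours might too. Normal sugar on the other two argues that cutting matters little, while a shared change could reflect lost cutting or lost OGT recruitment. Altered cutting of the Ser/Thr deletion suggests coupling, though deletions can also disturb folding or OGT binding.

Save mass spectrometry until the blots work, then ask for sugar mapping by EThcD, sugar occupancy on matching peptides and a semispecific search for cut sites.

If the repeat deletion still gets cut, consider Taspase1, which cleaves fly HCF. If nothing happens, try 30 °C, as anemone proteins may misfold at 37 °C. If host OGT obscures things, mix bacterially expressed proteins with 1 mM UDP-GlcNAc, which both reactions need.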